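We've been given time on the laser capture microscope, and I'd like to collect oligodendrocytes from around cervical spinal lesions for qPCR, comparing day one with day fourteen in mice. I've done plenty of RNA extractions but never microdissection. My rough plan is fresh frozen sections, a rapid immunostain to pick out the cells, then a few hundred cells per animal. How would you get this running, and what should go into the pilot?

Your plan is workable, but establish first that RNA survives the stain, since aqueous steps cause most of the damage.

Cut 10 µm sections onto membrane slides suited to the instrument and store them at minus 80°C. Process one at a time, fixing in cold acetone or 75% ethanol for two minutes. Try a directly conjugated CC1 antibody at around 1:25 for five minutes with RNase inhibitor at 1 U/µl. Conjugation saves time and avoids detecting mouse IgG around the lesion. Rinse briefly, dehydrate thoroughly and capture within 30 minutes.

Collect from white matter at both time points, at a fixed distance from the lesion edge. Nearby grey matter neurons can become CC1-positive a day after thoracic contusion, and would contaminate your samples if your lesions do the same. If you need grey matter, first check CC1 against NeuN and SOX10 in injured sections. Lyse promptly, and use a low-input kit such as PicoPure with DNase. Keep amplicons under 120 bases and preamplify if needed.

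In the pilot, include both time points and compare RNA integrity in section scrapes before staining, afterwards and after a mock capture, aiming for a RIN around 7. Try 100, 300 and 1,000 cells, with no-RT controls and three candidate reference genes. Check Plp1 enrichment against Gfap, Aif1 and Snap25, because captured neurons at day one or increased gliosis at day fourteen could masquerade as an oligodendrocyte change.

If staining costs too much RNA, use a reporter mouse, or RNAscope for a short gene list. Practise on spare tissue first, as cells look very different without a coverslip.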